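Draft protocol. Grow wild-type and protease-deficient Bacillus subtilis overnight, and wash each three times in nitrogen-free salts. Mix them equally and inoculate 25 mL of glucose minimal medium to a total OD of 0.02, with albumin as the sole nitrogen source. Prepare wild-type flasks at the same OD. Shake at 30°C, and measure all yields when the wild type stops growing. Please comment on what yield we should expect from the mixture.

Comments. Nitrogen carried over from the overnight broth would be the usual concern, but three washes take care of it. More consequential is that half the population will consume a resource that only the other half spends anything to release. Losses in that arrangement can be far out of proportion, probably because each mouthful diverted means fewer new producers, and hence less enzyme later.

Here the mutant takes peptides freed by wild-type protease. Expecting full yield after a lag, or even half the yield, is likely to be optimistic. As a rough, model-based guide for Bacillus, expect about a tenth of the wild-type yield at 50% non-producers, and almost none at 80%.

Other labs' results are mixed, however. In some organisms, mixtures draw level late or outyield pure producers, and your stopping rule can't tell a slow culture from a stunted one. Check the prediction with these changes:

1. Start flasks at 0%, 10%, 50% and 80% mutant, keeping total density, volume and shaking constant.
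2. Run that series at your planned albumin concentration and at a lower one.
3. Repeat the mixtures on glutamate, where all should grow.
4. Measure strain proportions as well as total yield, since the mutant can gain share in a failing culture.
5. Keep reading after the wild type finishes, and record each flask's yield at its own plateau.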